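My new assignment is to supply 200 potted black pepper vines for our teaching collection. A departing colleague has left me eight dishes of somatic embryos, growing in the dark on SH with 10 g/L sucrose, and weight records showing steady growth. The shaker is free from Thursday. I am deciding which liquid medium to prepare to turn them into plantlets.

Most people would just triple the sucrose. That would give me convincing plantlets with flimsy taproots, and even a spell on charcoal medium would leave only around half surviving in soil. Because the conversion sugar largely makes or breaks pepper roots, I will prepare hormone-free liquid SH with 30 g/L glucose, omitting sucrose entirely. After about a month, I should have thick-rooted plantlets that nearly all survive immediate potting. Few varieties have been tested, so I will first run both sugars in triplicate flasks and count survivors per embryo after hardening.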